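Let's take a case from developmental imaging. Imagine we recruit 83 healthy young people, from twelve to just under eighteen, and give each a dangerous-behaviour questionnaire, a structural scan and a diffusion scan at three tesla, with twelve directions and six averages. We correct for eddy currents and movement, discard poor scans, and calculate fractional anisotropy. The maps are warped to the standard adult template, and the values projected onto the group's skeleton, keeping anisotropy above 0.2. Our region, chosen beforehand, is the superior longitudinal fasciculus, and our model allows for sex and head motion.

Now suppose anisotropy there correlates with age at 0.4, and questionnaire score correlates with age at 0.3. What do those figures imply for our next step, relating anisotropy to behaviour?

Before using the 0.4, I would ask whether registration could have produced it. Adult templates and skeleton projection assume roughly adult brain size and tract geometry, so poorer alignment in younger participants could mimic maturation. By twelve, though, brain size is close to adult and the superior longitudinal fasciculus is well established, while projection absorbs small residual offsets. Misalignment would have to be substantial and consistently graded with age to explain 16% of the variance. Continued maturation of this tract is much likelier, so your template is reasonable.

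What matters more is that both measures rise with age, which your model does not yet include. That alone would give an anisotropy–behaviour correlation of about 0.4 × 0.3 = 0.12, even with no relationship among people of the same age. This is modest, but enough to inflate a small positive association or conceal a negative one.

Your next step is therefore to include age alongside sex and motion. Ignoring those other covariates, the age-adjusted correlation will be approximately (r − 0.12)/0.87, where r is the raw correlation. A raw 0.12 becomes zero, and a raw zero becomes about −0.14. Your two figures identify age as a likely confounder, but leave the direction of any independent association open.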